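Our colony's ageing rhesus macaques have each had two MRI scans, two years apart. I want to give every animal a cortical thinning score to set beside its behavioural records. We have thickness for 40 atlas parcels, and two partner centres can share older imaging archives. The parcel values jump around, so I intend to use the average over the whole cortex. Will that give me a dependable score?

The usual move is to average everything and assume that a steadier number separates animals better. However, averaging also cancels real, parcel-specific differences in thinning. In healthy adult humans the two losses roughly balance, leaving the mean about as reliable as a typical region. That balance may differ in macaques, so measure it.

Process all images longitudinally. From the archives, select comparable animals with four or more scans spanning over four years. Adjust for nonlinear age trends, sex and scanner, and take the variance of individual slopes, in percent per year, as S. From repeat scans days to weeks apart, take half the variance of the percentage differences as E. Repeats within one anaesthetic session can share errors and flatter the result.

For each parcel and the average, calculate S/(S + E/T). T sums the squared deviations of scan times from their mean, and equals 2 for you. Recalculate using each centre's data, since one colony's ranking may not carry over. If reliability is low throughout, extend follow-up before scoring individuals.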